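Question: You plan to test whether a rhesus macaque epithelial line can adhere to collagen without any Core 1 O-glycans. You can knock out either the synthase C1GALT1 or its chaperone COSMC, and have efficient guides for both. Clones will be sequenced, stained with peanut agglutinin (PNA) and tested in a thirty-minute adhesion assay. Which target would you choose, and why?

Model answer: One option removes the catalyst, whereas the other removes just one way of keeping it active. Closing one way leaves an outcome possible if another is open. Similarly, a phage can infect Salmonella stripped of its usual sugar receptor by using a newly exposed protein, making the sugar seem irrelevant.

A second chaperone here would preserve some Core 1. If that sufficed for adhesion, I would wrongly declare the glycan unnecessary.

Human COSMC knockouts, including HEK293, can show faint PNA staining despite complete editing. It probably reflects Core 1 made with inefficient help from COSMC2, a homologue once dismissed as a pseudogene. I cannot assume that macaque cells do likewise, and settling it would mean comparing single and double chaperone knockouts. I would therefore choose C1GALT1, whose absence no chaperone can repair. I would confirm disruption of every allele, treat with neuraminidase, and verify loss of PNA binding by flow against parental, no-lectin and sugar-competition controls before measuring adhesion.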